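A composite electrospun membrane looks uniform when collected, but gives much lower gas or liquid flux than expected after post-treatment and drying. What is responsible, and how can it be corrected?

The likeliest cause is that the pores closed during post-treatment or drying. Heat, solvent or crosslinker vapor can soften fibers and weld them together, and capillary forces pull soft, wet fibers into a dense sheet. Alternatively, dissolved polymer, coating or loose filler may have blocked the pores. If only liquid flux is low, suspect poor wetting or swelling.

To find the responsible step, measure thickness, mass and gas flow at a fixed pressure on pieces taken as spun and after each treatment, and compare surfaces and cross sections by SEM. Also compare liquid flux through a treated piece that has never dried with one that has. Good flux in only the undried piece points to drying.

Merged fibers indicate fusion. Shorten the solvent or vapor exposure, or lower the temperature to about 20 °C below where the most heat-sensitive component softens, and avoid pressing the mat. If there is a curable component, cure it fully before removing any supporting polymer, or it will flow. With a silicone core, ZnO in the sacrificial shell can leave a nearly airtight film after washing, possibly by hindering the cure. If a particle-free control stays porous, cure and wash the fibers first, then attach the ZnO under UV light.

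A thinner mat with distinct but crowded fibers indicates collapse. Hold it in a frame and exchange water through 30, 50, 70, 90 and 100% ethanol, about ten minutes each, provided the polymers tolerate it. The lower surface tension makes drying gentler. Otherwise, freeze-dry it or keep it wet until use.

Films between fibers, with more mass than expected, indicate blockage. Wash longer with at least three fresh baths, or dilute the coating two- to fivefold and draw off the excess before drying.

If gas passes normally but water doesn't, prewet with ethanol and flush with water without letting air back in. Flux that then declines suggests swelling, which needs more crosslinking, or compaction, which needs lower pressure. Begin testing at a few kPa so the measurement itself doesn't crush the mat.

If the treatment can't be changed, spin thicker fibers into a thinner layer on an open support, or co-spin fibers that withstand the treatment and hold the pores open.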